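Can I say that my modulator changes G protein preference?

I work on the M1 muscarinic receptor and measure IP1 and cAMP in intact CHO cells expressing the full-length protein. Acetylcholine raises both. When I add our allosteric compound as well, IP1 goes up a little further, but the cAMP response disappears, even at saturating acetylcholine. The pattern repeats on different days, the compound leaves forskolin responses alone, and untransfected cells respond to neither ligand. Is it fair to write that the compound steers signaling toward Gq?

Yes, that is a fair reading of your data.

The time to hold back is when a response vanishes from a purified receptor in detergent. Even in a mild mixture such as LMNG with cholesteryl hemisuccinate, a receptor can stop activating one G protein with a particular ligand combination while everything else looks healthy. Replicates cannot expose that, since they all share the micelle environment, so the comparison has to be rerun in lipid.

You measured in intact cells, however. Your receptor never left its membrane, so detergent cannot explain the lost cAMP signal, and you have no need to purify and reconstitute it.

Write it up in the normal way. Show vehicle, acetylcholine, compound and the combination for both readouts, along with the concentration-response curves. Compare treatments with vehicle using Dunnett's test, and also compare acetylcholine directly with and without the compound. Then state that the compound shifts M1 signaling toward the Gq pathway in CHO cells. Keep the cell type in that sentence, because coupling in native tissue may differ.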